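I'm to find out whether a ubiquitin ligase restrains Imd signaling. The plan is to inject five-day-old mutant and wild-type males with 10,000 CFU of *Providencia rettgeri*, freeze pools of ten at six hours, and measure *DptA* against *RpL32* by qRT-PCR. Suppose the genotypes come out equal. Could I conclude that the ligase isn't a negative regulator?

I'd be looking for an increase over a control that is already being driven hard. An output near its upper limit reads much the same however much extra signal arrives, so equality is what I'd get with or without a real difference upstream.

Here the infection supplies the drive and *DptA* is the output, probably with little room left, though that explanation is unproven. The error would run toward a false negative, and I might discard a real regulator.

So no, I couldn't conclude that. At this dose and time, Diptericins can entirely miss the loss of Pirk or Pickle, both established brakes on Imd, while *Attacin D* (*AttD*) reveals it. I'll make *AttD* my primary readout, expressed relative to infected wild type, and include unchallenged flies of each genotype.

*Defensin* wouldn't be a safe substitute. It depends on Imd alone after *Listeria*, but also on Toll after *P. rettgeri*, and that shared input can conceal a regulator that represses only transcription driven by Relish alone.

Labs have had mixed results with these readouts, so I'll inject a *pirk* mutant alongside. It should exceed wild type for *AttD*. If it doesn't, I'll try a weaker challenge or another transcript before interpreting any negative result.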